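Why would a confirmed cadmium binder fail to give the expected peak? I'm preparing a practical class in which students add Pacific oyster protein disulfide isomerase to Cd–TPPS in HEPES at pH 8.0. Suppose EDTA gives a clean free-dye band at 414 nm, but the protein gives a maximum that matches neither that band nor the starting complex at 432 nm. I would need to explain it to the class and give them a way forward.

Protein samples can shift this reagent's absorption maximum. The two forms of the dye lie only 18 nm apart, so even a modest shift could blur them, and a missing 414 nm peak does not show that the protein failed to take up cadmium.

Tell the class that the reason is unsettled. The likely explanation is that protein binds TPPS and pushes its absorbance to longer wavelengths, but protein might instead stabilise the Cd–TPPS complex. Evidence for the shift itself is thin, and there is no established size to quote.

I would have them proceed as follows.

1. Set up the reagent at final concentrations of 0.1% SDS, 2 µM TPPS, 6 µM cadmium sulfate and 50 mM HEPES–NaOH, pH 8.0. This formulation gives a signal with your isomerase. Keep the full 0.1%, since it can suppress the shift better than less detergent does.

2. Include the protein at 0.05 mg/mL. Prepare one control with water and another with 0.1 mg/mL lysozyme.

3. Scan from 400 to 450 nm, and look for a rise at 414 nm over both controls.

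4. Separately, scan 2 µM TPPS without cadmium, with and without the most protein that anyone will use. Repeat that pair with SDS. Ask whether protein changes the position or height of the 414 nm peak and whether SDS brings it back. A heavier load may behave differently from a light one.

5. With SDS present, make sure the Cd–TPPS blank still peaks at 432 nm and EDTA still reads positive.

Explain too that SDS may unfold a protein and destroy its metal site, so the detergent carries its own risk of a false negative.

If SDS does not restore the peak, or either control in step 5 fails, move to isothermal titration calorimetry or ultrafiltration with ICP-MS. If it restores the peak and the controls pass, keep it in the class protocol, and confirm any result that matters without dye or detergent.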